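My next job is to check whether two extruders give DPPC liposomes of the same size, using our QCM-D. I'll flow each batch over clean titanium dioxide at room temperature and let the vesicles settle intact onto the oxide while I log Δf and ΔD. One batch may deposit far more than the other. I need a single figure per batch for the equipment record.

Could unequal loading spoil the usual intercept? It would with tethered liposomes, whose ΔD/|Δf| grows around 40% per tenfold reduction in shift, forcing a comparison at equal |Δf|. Mine will sit directly on the oxide, and adsorbed liposomes lack that power-law drift. Ordinary extrapolation is right.

I'll keep buffer, overtone and normalization the same and zero both signals just before adsorption. Then I'll fit a straight line to each batch's low-coverage ratio against |Δf|, omitting the noisy start, and compare and record the two intercepts.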